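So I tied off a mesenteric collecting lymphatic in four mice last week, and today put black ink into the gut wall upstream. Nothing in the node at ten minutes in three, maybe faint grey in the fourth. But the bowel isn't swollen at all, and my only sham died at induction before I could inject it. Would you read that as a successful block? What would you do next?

Not yet. It fits a block, but without a working sham you can't distinguish that from ink failing to reach the node anyway. The lack of swelling doesn't count against you, because neighbouring collectors usually compensate when only one is tied.

My first concern is which black ink you used. In the mouse gut wall, India ink can sit without draining even after a good injection, mimicking a block. Chinese calligraphy ink normally reaches the node within seconds, so with that, ten minutes is ample. Any ink can also fail if the injection depth is off. Next comes a real block, with drainage diverted to another node. The faint grey could be collateral flow, an incomplete tie or simply weak filling.

If you kept tissue or photographs, look at the ligature first. An ink-filled, dilated collector ending at the knot is good evidence of obstruction. Ink confined to the injection site tells you little about the tie. Check the whole node chain too, and section the grey node, since carbon survives processing.

Next, test your ink in two or three unoperated mice, since formulations vary. Inject 10 µL under the ileal serosa, keep the bowel warm and moist, and look for a dark collector and node within a minute. If good blebs form but nothing drains, switch to a calligraphy ink such as AMI and retest. Evans blue at 1% usually fills collectors within minutes and can test the tie itself, but may spread into neighbouring territories and mimic a bypass.

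Once that works reliably, repeat with four to six mice per group, passing the suture without tying it in shams. Giving about 200 µL of olive oil by mouth an hour or two beforehand whitens the collectors and reveals parallel branches. Film ink reaching the tie, then inject a neighbouring unligated segment as a positive control in the same mouse. Check a couple of additional animals immediately after ligation, since a block then but flow at a week points to bypass or reconnection. If you need sustained lymph stasis, you'll probably have to tie every collector from that segment, sparing the blood vessels, within your approved protocol.

Before that session, review the induction death with your vet, and use titrated isoflurane if you were using injectables.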